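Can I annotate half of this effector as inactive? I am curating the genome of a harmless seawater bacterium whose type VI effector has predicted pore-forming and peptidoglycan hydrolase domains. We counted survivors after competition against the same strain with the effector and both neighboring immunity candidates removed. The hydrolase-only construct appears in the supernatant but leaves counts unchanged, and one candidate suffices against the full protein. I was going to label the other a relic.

Your only prey is the producer's own species, which can resist a delivered, working domain even without immunity. That would hide both the hydrolase and its partner. How often this happens is unknown, so test before annotating.

Find a second species sensitive to periplasmic expression of the hydrolase, perhaps laboratory E. coli. Remove the attacker's other antibacterial effectors, whose killing would mask yours, and confirm that it still secretes Hcp. Then deliver each truncation into both species carrying neither, either, or both candidates. Protection from the hydrolase by your supposed relic alone establishes the pair.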